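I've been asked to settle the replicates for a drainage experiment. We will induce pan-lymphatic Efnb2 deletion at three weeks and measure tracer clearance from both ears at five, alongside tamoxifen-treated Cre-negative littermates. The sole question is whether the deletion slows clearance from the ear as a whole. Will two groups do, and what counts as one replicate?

We are altering connected segments together, so one could harm another secondhand. Damaged collectors can disorganize even untargeted capillary buttons over this interval, probably through poor flow. That would undermine any claim that capillary cells need the gene themselves.

But my question assigns nothing to a particular segment. Any secondary capillary damage belongs to the total effect we want to measure, and the controls are separate animals with intact networks. Either route gives a valid answer.

Two groups will do. I'll average the ears to get one value per mouse, balance genotypes across imaging days, and set group size from control variability and the smallest slowing we care about.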